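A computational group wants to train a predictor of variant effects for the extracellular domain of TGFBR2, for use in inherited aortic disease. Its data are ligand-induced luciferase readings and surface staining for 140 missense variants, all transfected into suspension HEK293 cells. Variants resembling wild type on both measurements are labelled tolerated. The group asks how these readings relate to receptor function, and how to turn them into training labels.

Below saturation, signal is roughly background + delivery × folded fraction × activity per receptor. Correcting for transfection and calculating (variant − empty vector)/(wild type − empty vector) leaves relative folding × relative activity.

Folding can depend on the host, so that term does not cancel. If production cells fold a marginal variant well, signalling and surface staining both look normal, and the predictor learns a false label.

Therefore, label variants tolerated only after they also pass in vascular smooth muscle cells and an unrelated non-production line. Masking is thinly documented and the folding explanation untested, so check agreement between hosts before training.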